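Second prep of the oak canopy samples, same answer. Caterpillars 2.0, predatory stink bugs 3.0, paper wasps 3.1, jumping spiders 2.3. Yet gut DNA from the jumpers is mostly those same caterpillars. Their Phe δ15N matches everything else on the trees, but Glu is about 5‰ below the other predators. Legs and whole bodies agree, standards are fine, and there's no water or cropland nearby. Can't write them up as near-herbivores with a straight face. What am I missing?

Most likely the 7.6‰ trophic step doesn't fit your spiders. Spiders appear to raise Glu minus Phe by only about 1.9‰, so the standard equation puts them about 0.75 of a level too low. Matching Phe supports a shared baseline, and your numbers imply a similar step of about 2.5‰. External digestion and guanine accumulation could contribute, but the mechanism is uncertain.

Count their step separately: position = 2 + (Glu − Phe + 8.4 − 1.9)/7.6. That puts your jumpers at about 3.1, matching the gut DNA. Keep 7.6 as the divisor, because the lower steps fractionate normally. Using your field-derived 2.5‰ would be circular.

The less likely alternative is unrepresentative prey data. Gut DNA records recent meals, while tissue integrates weeks or months. However, even a diet of other herbivores should give 3, so you'd need prey with unusually low Glu. To check, run sap feeders with symbionts alongside another hunting spider from the same trees. If the sap feeders read near level 1, revisit the diet. Normal prey and another low spider would point to physiology.

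The 1.9‰ is approximate, so allow it a standard deviation of 1.4‰. To settle it for your species, rear five or six juvenile jumpers on one measured prey until they have grown about fivefold, and substitute that step.

Even without rearing, you can write them up as predators with apparently low Glu enrichment, giving both calculations, with the raw values, gut DNA and insect predators as evidence that the standard equation underestimates them.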